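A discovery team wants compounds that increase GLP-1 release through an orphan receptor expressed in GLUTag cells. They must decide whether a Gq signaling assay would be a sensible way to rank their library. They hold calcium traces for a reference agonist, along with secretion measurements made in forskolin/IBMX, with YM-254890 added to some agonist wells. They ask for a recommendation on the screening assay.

Ranking by Gq signaling makes sense if Gq carries the secretory effect. Calcium traces cannot establish that, because a receptor can mobilize calcium even while inhibiting release. Consider instead how each secretion reading arises.

Let the stimulus alone release S, and let the agonist multiply this by A. Suppose YM-254890 (YM) leaves a fraction f of stimulus-only secretion and changes the agonist's multiplier to B. The vehicle wells then read S and SA, while the YM wells read fS and fSB.

Gq involvement means that B lies closer to one than A does. Comparing only the agonist wells gives fB/A, which isolates the receptor only when f equals one. With forskolin/IBMX in GLUTag cells, f is below one even at 100 nM YM, so a Gq-independent boost can look blocked. Dividing out f cannot fully repair heavy suppression, since the agonist need not act proportionally in suppressed cells. The experiment therefore needs a different stimulus.

1. Use 300 nM phorbol 12-myristate 13-acetate (PMA) for two hours in 1 mM glucose. It activates protein kinase C downstream of Gq, and its f is approximately one.
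2. Titrate YM against agonist-evoked calcium, starting around 100 nM with 15–30 minutes of pretreatment. Take the lowest near-maximal dose, checking that calcium responses to 15 mM KCl survive.
3. Measure basal, PMA, and PMA-plus-agonist release with and without YM, in receptor-expressing and control cells. Verify f first.
4. Confirm that A differs from one. Otherwise, pilot the less established 50 mM KCl. Effects requiring forskolin/IBMX need genetic confirmation.
5. Compare 100 × (A − 1) with 100 × (B − 1) across independent experiments, alongside raw readings.
6. Test Gi/o with overnight pertussis toxin at 100 ng/mL, verifying that it relieves inhibition by 1 µM somatostatin. Forskolin/IBMX is acceptable for this arm.

Recommend the Gq screen if YM reproducibly shrinks the boost while sparing the stimulus.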